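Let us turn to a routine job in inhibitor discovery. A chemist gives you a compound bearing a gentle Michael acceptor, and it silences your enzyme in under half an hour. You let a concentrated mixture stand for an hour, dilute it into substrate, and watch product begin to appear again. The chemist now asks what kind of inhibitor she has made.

Tell her you don't know yet. Silencing an enzyme can take minutes while locking the inhibitor on takes hours, and the inhibition curve cannot distinguish those stages. So, stability permitting, run two preincubations, one of an hour and one of roughly twelve. After dilution, calculate recovery as the final rate divided by that of solvent-treated enzyme of identical age. That corrects for ordinary decay. If recovery holds up, say reversible over those hours. If it collapses, suspect slow irreversible inactivation, and seek a stable adduct by native mass spectrometry.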